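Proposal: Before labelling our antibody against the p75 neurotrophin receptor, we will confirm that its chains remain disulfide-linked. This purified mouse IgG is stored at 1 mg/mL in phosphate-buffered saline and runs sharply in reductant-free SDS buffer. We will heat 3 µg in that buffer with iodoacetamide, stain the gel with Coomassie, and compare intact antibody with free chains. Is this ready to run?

Review: The plan compares linked and free forms while leaving all disulfides intact. That can mislead if some protein fails to resolve, and so escapes counting. The receptor's own C-terminal fragment is an example: without reductant it can smear and lose monomer, probably through aggregation.

Such an error requires material stranded outside the bands, however, and this antibody runs sharply in the proposed buffer. Nonreducing electrophoresis is the standard test of IgG assembly, so proceed as written. The 1% β-mercaptoethanol that clears the p75 fragment's smear while sparing its transmembrane dimer has nothing to clear here, and could break the antibody's exposed interchain bonds.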